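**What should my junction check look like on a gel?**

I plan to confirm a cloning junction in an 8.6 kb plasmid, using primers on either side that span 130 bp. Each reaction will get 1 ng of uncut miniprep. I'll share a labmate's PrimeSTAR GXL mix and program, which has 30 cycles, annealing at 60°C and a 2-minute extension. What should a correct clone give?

**Best answer**

Your template has no ends. On a circle, a strand that runs past the opposite primer site can continue all the way round and cross it again, so one pair defines both a short and a long product. Here those are 130 bp and about 8.7 kb. If you expect only the first, you could reject a good clone as giving nonspecific amplification.

Expect both. With GXL on circles of 8-11 kb, the short product doesn't crowd out the long one, which forms nearly as well as it would from outward-facing primers. Nobody has established why.

Score the junction from the small band on 2% agarose, and look for the large one on 0.7%. If you also want the entire plasmid checked, purify and sequence that upper band. It contains the full circle, including an internal copy of each primer site.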